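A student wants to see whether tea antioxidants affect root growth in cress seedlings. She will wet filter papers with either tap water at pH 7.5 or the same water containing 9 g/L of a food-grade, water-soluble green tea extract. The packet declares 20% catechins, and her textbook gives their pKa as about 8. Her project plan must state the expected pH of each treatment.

1. What does the usual calculation from pKa miss?

It suggests a pH around 6 to 7 but covers only a fifth of the powder. The rest may include acid, since catechins keep best near or below pH 4. A few percent of acid could exhaust the bicarbonate in tap water, leaving her prediction two or more units too high.

2. How should she get a dependable figure?

She should check the specification for acidulants, carriers and solution pH, then dissolve 0.9 g in 100 mL of her tap water and measure it. Until then, pH 4 to 4.5 is a reasonable working guess. Support for that guess is narrow, and a different brand or very alkaline water could give a much higher reading.

3. What should she change if the solution is acidic?

She should add an extract-free control acidified to the same pH. Acidity affects roots, metal solubility and catechin stability, so a comparison with plain water alone cannot show that the antioxidants caused a change in growth.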